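**Approving cDNA cloning plans**

MicroRNA counting panels are meant to inventory a sample's small regulatory RNAs. Yet the first human nCounter panel can overlook miR-124, the dominant one in induced neurons, making the rest look more plentiful. The cause is unknown, but quantitative PCR exposes the gap.

Checking only what a method finds cannot reveal what it misses.

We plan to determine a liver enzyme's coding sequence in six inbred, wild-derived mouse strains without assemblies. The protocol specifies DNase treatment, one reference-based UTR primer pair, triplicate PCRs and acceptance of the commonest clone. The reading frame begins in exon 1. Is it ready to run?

All three replicates depend on one recognition step, so they share any losses. The primer pair is our panel, and an abundant transcript could be our miR-124, leaving a minor sequence on record.

In inbred plants, duplicated first exons with different 5′ UTRs can amplify so unequally that primer choice sets the majority. Check for this in the mice by amending the protocol.

1. Design two non-overlapping forward primers, one near the start codon and one farther up the UTR.
2. Use each separately on every strain, with a common reverse primer.
3. Tally about twelve clones per primer.
4. Resolve disagreements before choosing, by sequencing the locus and upstream region and assigning transcripts to copies.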